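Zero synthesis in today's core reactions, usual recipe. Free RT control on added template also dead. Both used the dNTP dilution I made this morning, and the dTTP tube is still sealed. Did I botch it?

Probably, yes. If that sealed tube was your only source of dTTP, the mix has just three nucleotides, so RT stalls at the first A in the template. That would kill both the cores and the free RT control.

1. Discard this morning's dilution and remake it with all four dNTPs at your usual concentration, checking the labels and arithmetic in case another nucleotide went in twice.
2. Before using more cores, run the free RT control with the new mix. Alongside it, run an older working aliquot or a borrowed PCR dNTP mix at the same concentration.
3. If both work, repeat the core reactions as usual. If only the older or borrowed mix works, use that, and check your stocks and dilution for a mM versus µM slip.
4. If neither works, remake the shared buffer, paying particular attention to magnesium, and check the readout with a previously positive sample.

If you have any of today's unstopped free RT reaction left, adding dTTP and fresh enzyme should rescue it and confirm the cause. Use fresh cores for the real repeat, since those already incubated may have lost activity.

Once the new mix passes, freeze it in single-use aliquots. Moving each stock tube to another row as you add it makes a skipped one easy to spot.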